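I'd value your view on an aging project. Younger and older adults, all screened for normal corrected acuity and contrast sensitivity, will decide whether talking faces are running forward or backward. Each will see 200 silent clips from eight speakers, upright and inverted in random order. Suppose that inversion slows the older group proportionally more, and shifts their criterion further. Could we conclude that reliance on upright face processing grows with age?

Reviewers will ask about eyesight, but your screening largely answers them.

My concern is that participants must answer one question about normality while a louder one keeps changing its answer. Under those conditions people may respond partly to the louder question, and pay a price for each adjustment. Groups can differ in those tendencies without differing in perception.

Here the intended question is "Is it playing properly?" and the intruder is "Is it the right way up?" If older adults find the intruder harder to ignore, you'd see just your pattern, and overstate the change in face processing. That age difference is only my suspicion, but your design couldn't exclude it.

Random mixing of orientations can itself push upright faces toward "forward" and delay responses to inverted ones. Response association and switching are the probable reasons, though neither is established. When orientation is held steady for a block, those differences aren't apparent, yet people still discriminate direction better in upright faces. From mixed data, then, you could report d′, but would have to say that criterion and timing may reflect the schedule.

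To support the claim you want, present each orientation in its own block and change over at a rest break. Within each age group, start half upright and half inverted. Give each block the same 100 clips, with 50 forward and 50 backward in random order, and accept responses only after the clip finishes. Then test the age-by-orientation interaction on criterion and log reaction time, and check that it doesn't depend on which block came first.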